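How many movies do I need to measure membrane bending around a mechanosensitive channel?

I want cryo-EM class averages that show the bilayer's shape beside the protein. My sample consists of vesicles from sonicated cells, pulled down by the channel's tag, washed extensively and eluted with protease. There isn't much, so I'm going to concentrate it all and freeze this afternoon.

Freezing the concentrated eluate is the usual shortcut, but it can leave contrast too weak to align channels or trace bilayers. Small contaminants probably persist through washing, and many concentrate with the vesicles. Before budgeting movies, inject your sample onto a Superose 6 sizing column, collect the void peak, concentrate and plunge straight away. Running in the void is useful because everything that enters the beads comes out later. This hasn't been widely tested, so screen some original eluate alongside, at equal vesicle concentration and ice thickness. Estimate your movie count from the usable particles per image.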